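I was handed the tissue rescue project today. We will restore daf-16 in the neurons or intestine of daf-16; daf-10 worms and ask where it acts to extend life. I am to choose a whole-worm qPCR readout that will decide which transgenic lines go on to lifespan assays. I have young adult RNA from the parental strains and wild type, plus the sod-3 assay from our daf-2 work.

I can only see rescue of a change that daf-10 produces in the first place. Its young adults leave sod-3 and mtl-1 about normal, even though their longevity largely needs daf-16. If I demand induction above wild type, I could discard lines that work.

Most of the DAF-16-like signal lies in repressed targets. I will measure dod-24, dod-17, C32H11.4 and T19D12.4, expecting about a quarter to a half of normal levels, and score sodh-1 separately as a tentative induced marker. Each class gets its own mean −ΔΔCt, using several references and three biological replicates.

Some of these genes also respond to bacteria and DAF-12, but dropping them would cost me the readout. I will standardize the food and measure the daf-10 effect in wild-type, daf-16 null and daf-12 null backgrounds. A marker qualifies if its change shrinks without daf-16, with a significant interaction in a two-way ANOVA on ΔCt. I need that check because the evidence rests mostly on one allele at one age.

Then I will look for restored repression. Whole-worm RNA can hide local changes, so both tissues still get lifespan assays.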